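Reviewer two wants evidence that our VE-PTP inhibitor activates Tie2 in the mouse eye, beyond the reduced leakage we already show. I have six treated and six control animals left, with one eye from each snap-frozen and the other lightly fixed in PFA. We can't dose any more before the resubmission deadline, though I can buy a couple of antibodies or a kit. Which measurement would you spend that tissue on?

I'd measure vascular phospho-Tie2 in the fixed eyes, since a single retina yields little Tie2 for immunoprecipitation.

1. Stain cryosections for phospho-Tie2 (Y992, mouse-reactive) and CD31, using TBS with vanadate. Titrate on spare sections and include a phosphatase-treated control without inhibitor.
2. Image both groups identically and measure intensity within the CD31 mask, blinded, with one value per mouse.
3. Use the frozen retinas for confirmation with a mouse phospho-Tie2 ELISA, normalized to total Tie2. Tie2 capture adds specificity, since phospho-antibodies can cross-react. Check sensitivity on untreated spare retina before thawing your samples.

If the ELISA is too insensitive, blot those lysates for pAKT and total AKT as supporting evidence. Save sections for endothelial FOXO1 nuclear exclusion, your best fallback if the phospho-epitope hasn't survived fixation.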